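How far can a trusted recipe travel? Vesicles made for HOPS, a yeast complex that links membranes, contain a little of the signalling lipid PI3P. The related complex CORVET needs roughly five to ten times as much, along with the right surrounding lipids, so a sound preparation can appear dead on them.

Similarly, the enzyme UltraID marks nearby proteins after a brief, dilute dose of biotin in cell lines. Expanded human T cells need far more biotin and time, perhaps because their own enzymes take a share. Each recipe was fitted to an undemanding subject and conceals a more demanding one.

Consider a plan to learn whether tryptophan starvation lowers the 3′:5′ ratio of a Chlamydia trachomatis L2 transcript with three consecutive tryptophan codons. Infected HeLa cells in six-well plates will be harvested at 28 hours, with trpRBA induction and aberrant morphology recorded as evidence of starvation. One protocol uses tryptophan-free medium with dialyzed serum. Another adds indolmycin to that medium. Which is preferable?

The evidence that the treatment works comes from responses other than the one in question. If these are more easily triggered, every check can pass while the response of interest remains at background. Plain withdrawal is the counterpart of the lean vesicles or dilute biotin, and trpRBA, like HOPS, is easily satisfied. A falling ratio, or polarity, probably requires severe depletion of charged tRNA, so a susceptible gene could be reported as indifferent.

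For ytgCR, this gap is known. Medium alone can give about 100-fold trpRBA induction and persistent forms without the polarity produced by indolmycin or interferon-gamma, so those markers cannot certify a negative. Take the second protocol, using 120 µM indolmycin from 8 hours after infection, alongside replete and tryptophan-free vehicle cultures. The new gene may still show nothing, since three such codons do not guarantee polarity. Accept that result only if ytgD:ytgA, the polarity control, falls and titrated interferon-gamma gives the same answer.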